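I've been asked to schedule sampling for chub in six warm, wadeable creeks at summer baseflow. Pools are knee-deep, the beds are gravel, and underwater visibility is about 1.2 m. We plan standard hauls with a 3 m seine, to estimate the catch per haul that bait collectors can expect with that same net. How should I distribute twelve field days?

This resembles surveys in which a method's failures get mistaken for scarcity. That error arises when the catch stands in for what lives there. In such water, snorkeling often detects chub two to three times as frequently as seining, probably because fish that escape a net can still be seen, and a seine map would leave occupied reaches blank.

Here, though, the catch is the very quantity wanted. Chub may well dodge my net, but they will dodge the collectors' too. Counting them through a mask couldn't change the answer.

I'll seine as planned, giving each creek two days spread across the season. I'll keep haul length constant, work the habitats that collectors use, include empty hauls, and report mean catch per haul with its uncertainty.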